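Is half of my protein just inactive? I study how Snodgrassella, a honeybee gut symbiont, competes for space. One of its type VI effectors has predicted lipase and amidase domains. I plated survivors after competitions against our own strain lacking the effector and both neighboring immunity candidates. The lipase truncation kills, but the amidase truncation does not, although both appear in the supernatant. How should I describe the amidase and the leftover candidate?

Repeat the mapping in a susceptible second species, using an attacker cleared of its other antibacterial effectors. Kin can tolerate a working domain even without its immunity gene, which would conceal both your amidase and its partner. Nobody knows how common this is, so test it directly.

Try laboratory E. coli. Express each domain there, giving the amidase a periplasmic signal peptide and using the secretion domain alone as a control. Toxicity indicates susceptibility, although delivery still needs testing.

Next, identify the other effectors, ideally by comparing wild-type and secretion-deficient secretomes. They could kill E. coli and bury your signal. Delete them along with yours, keeping immunity and structural genes. The resulting strain should secrete Hcp yet kill no more than a secretion-deficient control.

Add back empty vector, the full effector or each secreted truncation, checking that the full effector restores killing. Challenge both species carrying no candidate, each candidate or both, and compare log survivors within species. If the amidase kills E. coli and only the leftover gene protects, you have your pair. If neither species dies, try other prey or conditions before calling it inactive.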